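**Identifying NK cells after culture with activated T cells**

Human NK cells cultured with activated CD4 T cells stain for T cell markers. Roughly 5–40% become CD3-positive, and many stain dimly for CD4 while keeping CD56, CD16 and NKp46. A conventional CD3−CD4− gate therefore discards real NK cells from mixed wells, so you compare part of the co-cultured population with nearly all of the NK-only control.

The CD3 probably transfers from T cells during contact, although NK cells might instead bind shed vesicles or debris. The source of the CD4 is unknown. Neither marker proves that an NK cell has touched a T cell.

Whatever the source, the recommended approach is to identify NK cells with a tracking dye. Check their purity, because contaminating T cells also take up dye. Before mixing, label the NK cells with 5 µM CFSE for 10 minutes at room temperature, then wash. In every condition, gate on live, CFSE-positive singlets without excluding CD3-positive or CD4-dim events. Treat events as bright for CD4 as CD4 T cells as suspected NK–T doublets or contaminants. The dye clearly separates the two cell types, but this recommendation does not rest on comparing activation readouts between gates, so the size and direction of any bias are uncertain.

To keep a conventional gate for NK cells exposed to T cells, check it first. Culture labelled NK cells alone and with T cells for your usual time, then disperse clumps and stain. Setting suspected doublets aside, measure what fraction of live, dye-positive singlets your gate excludes. If co-culture clearly increases the loss, use the dye gate throughout. Keep your gate only if losses stay low and both gates give the same readout in several donors. This detects the problem without identifying its cause.

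The effect is established for healthy-donor NK cells cultured for three days with autologous, bead-activated CD4 T cells. Do not assume that shorter cultures, CD8 or resting T cells, transwells or conditioned medium are safe. Run the check with that exposure.

Conventional gating remains right for purified NK cells cultured alone, with recombinant cytokines, or with targets lacking CD3 and CD4, such as K562. Excluding CD3-positive events is also right when a sort must be free of T cells. To measure the whole NK population after culture with activated T cells, label before mixing and gate on the dye.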